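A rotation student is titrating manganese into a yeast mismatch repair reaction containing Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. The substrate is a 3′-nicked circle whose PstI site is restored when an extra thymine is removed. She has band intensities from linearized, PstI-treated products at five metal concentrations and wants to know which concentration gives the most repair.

Start from what a fragment requires, which is a break in both strands. At a restored site, PstI supplies both. At an unrepaired site, it can supply one, in the strand without the insertion. Mlh1-Pms1 supplies the other whenever it has incised the insertion-bearing strand within roughly five nucleotides.

Define P = 100 × fragments / (fragments + full-length linear DNA). It follows that:

P(complete) = restored molecules + suitably nicked, unrepaired molecules, each as a percentage.

Only the first term needs polymerase. The second needs Mlh1-Pms1, Msh2-Msh6, PCNA and RFC, so removing any of those hides it. Withholding just polymerase therefore gives:

Synthesis-dependent repair ≈ P(complete) − P(no polymerase).

Because manganese stimulates incision, she needs this pair at every concentration and should report both numbers. The equality is inexact because synthesis can rescue some nicked molecules.

Restoration itself includes strand displacement by polymerase δ. Yeast Msh2-Msh6 can restrain that route, so subtracting a reaction without the complex could remove too much. She should instead ask whether repair disappears with Msh2-Msh6(F337A), which retains the restraint but loses mispair binding.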